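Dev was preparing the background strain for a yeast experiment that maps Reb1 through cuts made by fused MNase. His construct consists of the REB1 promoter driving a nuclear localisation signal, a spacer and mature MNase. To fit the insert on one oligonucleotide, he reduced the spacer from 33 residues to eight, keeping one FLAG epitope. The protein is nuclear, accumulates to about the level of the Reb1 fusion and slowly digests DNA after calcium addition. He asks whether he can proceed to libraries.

Dev can proceed. A shortened spacer is a concern when it ties MNase to a DNA-bound protein. The enzyme must then reach DNA from that protein's terminus, and if another domain holds the terminus away, a short connection may prevent cleavage. That is why the long linker is the default for factor fusions.

His construct contains only a localisation signal ahead of the spacer. Nothing anchors it at a motif, so the enzyme meets accessible DNA by diffusion and has no fixed gap to span. What matters for this control is that it is nuclear, comparably expressed and activated by calcium, and he has checked all three. Slow digestion is what free MNase should give.

He should process it alongside the Reb1 strain, sampling between 10 and 60 seconds after calcium addition. For each library, he should multiply the fragment-end count at every base by genome size divided by mapped fragments. He can then subtract the control from the Reb1 signal at the matching time point. There is no reason to rebuild the strain.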